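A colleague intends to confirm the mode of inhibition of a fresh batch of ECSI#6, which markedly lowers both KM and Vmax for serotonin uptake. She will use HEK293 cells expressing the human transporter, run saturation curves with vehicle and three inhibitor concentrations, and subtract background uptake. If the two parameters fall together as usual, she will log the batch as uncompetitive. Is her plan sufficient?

Yes, it is. Saturation curves can mislead when Vmax falls and KM appears unchanged, as with noribogaine, which nevertheless gains potency when serotonin is high before and during uptake. That pattern calls for IC50 measurements at low and high substrate, with and without substrate preincubation.

ECSI#6 moves KM unmistakably, so the ordinary interpretation applies. Its potency rises with serotonin, just as the joint fall in KM and Vmax predicts, and extra curves would give the same classification. She should run the plan as written and log the batch as uncompetitive when both parameters fall.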